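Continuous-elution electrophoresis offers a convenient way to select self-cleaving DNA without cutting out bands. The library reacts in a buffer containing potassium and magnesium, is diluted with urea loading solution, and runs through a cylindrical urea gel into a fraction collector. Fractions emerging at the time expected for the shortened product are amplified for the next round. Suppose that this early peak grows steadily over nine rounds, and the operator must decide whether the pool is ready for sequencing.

Early peaks arise from shortened strands, but also from intact guanine-rich strands that carried-over salt keeps compact despite the urea. Both get amplified, so non-catalysts can take over. In every round, add excess EDTA, ethanol-precipitate, wash with 70% ethanol, and dissolve in 7 M urea with EDTA and no added salt. Heat at 90 °C for five minutes and load immediately, because refolding takes only minutes. Before sequencing, desalt the early fraction, heat it and promptly rerun it beside markers. Material that returns to full length was never cut.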